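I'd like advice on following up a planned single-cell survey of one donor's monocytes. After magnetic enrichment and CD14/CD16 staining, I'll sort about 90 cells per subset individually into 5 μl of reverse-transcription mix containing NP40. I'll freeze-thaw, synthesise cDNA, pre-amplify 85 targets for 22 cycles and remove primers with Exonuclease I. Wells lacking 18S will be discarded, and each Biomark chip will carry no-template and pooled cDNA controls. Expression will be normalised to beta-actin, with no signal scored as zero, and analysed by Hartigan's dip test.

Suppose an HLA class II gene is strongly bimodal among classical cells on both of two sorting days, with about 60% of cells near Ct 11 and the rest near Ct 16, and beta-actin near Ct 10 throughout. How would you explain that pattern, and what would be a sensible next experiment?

Let's turn the Cts into amounts. Five cycles is about a 30-fold difference, and beta-actin is steady, so cell size, poor lysis and normalisation are unlikely to explain it. Twenty-two cycles give up to four million copies per template. After dilution into nanolitre chambers, we would expect one starting molecule at very roughly Ct 19 to 21. That puts the low mode at around 10 to 30 molecules and the high mode at several hundred or more.

Could dropout create the split? It produces missing signals when only a few molecules are present, whereas both our groups are detected. Sampling noise on ten or twenty molecules is roughly half a cycle, far short of five. Nor should this target saturate pre-amplification, since a thousand templates yield about a nanomolar of product against typically tens of nanomolar primer. Saturation would compress the gap anyway.

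We have no DNase step, so genomic DNA could contribute if the assay amplifies it. Two gene copies should appear roughly two or three cycles later than the low mode, though related HLA genes could narrow that margin. This might inflate the low group's expression, but it cannot create the high group. Wells without reverse transcriptase would settle it.

The likeliest explanation is that this donor's classical gate really contains cells with high and low levels of this class II transcript, reproduced across both days. We can't yet say whether these are lasting subsets or transient states. Next we should index-sort classical monocytes with an antibody to the corresponding class II protein, and ask whether surface level tracks the transcript and whether CD74, CIITA and other class II genes move with it. We can then sort high and low cells to test stability and antigen presentation, and extend the survey to several HLA-typed donors before generalising.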